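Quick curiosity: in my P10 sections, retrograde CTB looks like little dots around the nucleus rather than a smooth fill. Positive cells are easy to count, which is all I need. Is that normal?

Yes, that's normal. CTB travels back from the terminals in vesicles and collects in endosomes, lysosomes and the Golgi region, so it appears as dots around an unlabeled nucleus, especially with the fluorescent conjugates. Since your positive cells are easy to count, there's no need to change anything.

For consistent counts, I'd do three things:

1. Use one rule throughout, such as several puncta clustered around a single nucleus, and set it against a region that doesn't project to your injection site.
2. Count nuclei rather than patches of dots, focusing through crowded spots so that one cell's label isn't credited to its neighbor.
3. Keep the survival time and imaging settings the same between animals, since both affect how many faint cells you detect.

It's also worth photographing a clear positive and a borderline cell now, so that you have a reference for later batches.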